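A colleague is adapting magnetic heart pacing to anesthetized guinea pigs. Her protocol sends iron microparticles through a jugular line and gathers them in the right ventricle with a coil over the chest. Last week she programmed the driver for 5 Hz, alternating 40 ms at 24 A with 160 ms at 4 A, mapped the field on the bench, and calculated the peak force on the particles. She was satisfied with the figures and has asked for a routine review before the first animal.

The usual approach is to maximize peak force while leaving a little current on to keep the particles from escaping, and its flaw is that this little current can nearly abolish pacing. The heart seems to respond when loosened particles strike its wall. With 4 A flowing between pulses, they are likely to stay pinned and simply press harder at 24 A. Neither her force calculation nor her sixfold ratio of peak to baseline shows that the heart will follow.

The essential revision is to set the baseline to zero and keep the long interval. Shortening that interval to save particles would also defeat pacing, so she must accept some loss. I recommend this sequence.

1. Apply a steady field throughout injection and for another 30–60 seconds, without pulsing. The rat settings of about 0.2 T and 42 T/m are a starting point, and her map will give the corresponding current.
2. Deliver square pulses of double that current for 40 ms, separated by 160 ms at 0 A. For slower rates, keep pulses at 30–60 ms and extend the gap.
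3. Verify with a probe that the current really reaches zero, and fit a low-coercivity core so that little magnetism lingers. Estimate each edge as inductance × current change / driver voltage, aiming for about 20 ms or less.
4. Score capture from synchronized arterial pressure beats, because the coil will distort the ECG.

She should plan for capture lasting only seconds, probably because blood carries the released iron away. The evidence against holding currents is limited, very small ones are uncharacterized, and guinea pigs may need different settings. She can check directly by running her original program first and, if it fails, changing to a zero baseline without reinjecting. If beats then follow the pulses, the particles were present and the waveform was at fault.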